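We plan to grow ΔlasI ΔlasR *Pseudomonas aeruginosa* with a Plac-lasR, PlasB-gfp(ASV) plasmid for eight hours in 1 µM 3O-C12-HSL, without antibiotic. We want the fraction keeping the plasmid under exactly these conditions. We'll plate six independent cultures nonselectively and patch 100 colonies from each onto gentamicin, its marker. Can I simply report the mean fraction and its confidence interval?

One early plasmid loss could skew a single culture, but six independent ones will expose that scatter.

Your strain does rely on a foreign promoter for its only receptor, and transplanted parts sometimes fail. Plac-lasR can leave this species without detectable LasR activity, so cells may carry the plasmid yet stay dark. Reports are mixed, which is why anyone measuring induction should check complementation or keep chromosomal lasR.

To mislead you, however, that failure would have to enter your scoring, and you are scoring drug resistance. A dark carrier still grows on gentamicin, and a cell that has lost the plasmid gives a sensitive colony however long its GFP lingers. Keep the strain and dose, calculate one fraction per culture, and report the mean and interval across the six.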